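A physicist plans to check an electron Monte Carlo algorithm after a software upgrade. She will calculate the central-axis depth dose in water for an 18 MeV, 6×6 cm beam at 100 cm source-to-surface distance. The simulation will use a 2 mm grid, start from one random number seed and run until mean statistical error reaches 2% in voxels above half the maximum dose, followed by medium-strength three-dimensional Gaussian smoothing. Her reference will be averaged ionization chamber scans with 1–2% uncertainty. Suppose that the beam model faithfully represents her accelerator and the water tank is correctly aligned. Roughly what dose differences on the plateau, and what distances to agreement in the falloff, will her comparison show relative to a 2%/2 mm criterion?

She should see plateau differences of roughly 1%, with occasional points approaching 2%, and distances to agreement of about 1 mm or less in the falloff. Essentially the whole curve should meet 2%/2 mm.

With a faithful beam model and an aligned tank, what remains is mainly statistical noise, smoothing and measurement uncertainty. Could an unlucky seed cause a failure? In the raw calculation, a 2% standard error would put about a third of the high-dose voxels more than 2% from their true values. However, she is comparing the smoothed dose. A three-dimensional Gaussian averages each voxel with many neighbours, and even ten effectively independent values would reduce the noise to roughly 0.6%. Another seed would rearrange these small ripples without systematically changing the dose or range. Combined with chamber uncertainty, that might nudge an isolated point over the limit, but it would not change the overall agreement.

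In the falloff, an 18 MeV beam loses roughly 2–3% of its maximum dose per millimetre, so even a 2% dose error corresponds to only about 1 mm. This region extends over a few centimetres and is nearly linear through its middle, so the 2 mm grid samples it well and symmetric smoothing barely moves the 50% depth. Any rounding of the shoulder and toe will be slight at this energy.

Her single run is adequate for the upgrade check.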